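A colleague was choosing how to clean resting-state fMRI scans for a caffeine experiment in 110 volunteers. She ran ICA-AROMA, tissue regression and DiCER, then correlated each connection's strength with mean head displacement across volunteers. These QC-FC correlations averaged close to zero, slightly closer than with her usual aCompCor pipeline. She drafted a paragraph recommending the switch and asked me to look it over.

The recommendation is premature. ICA starts randomly, so each run removes different components, and DiCER amplifies the differences by building regressors from what remains. A cohort this large does not average that away: mean QC-FC can move several hundredths either way, enough to erase her lead. She should repeat everything from the ICA onward about ten times with different seeds, score each repetition separately, and report the mean and range. Evidence on the spread is limited, so her own range should decide. If aCompCor falls inside it, the ranking depends on the run.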